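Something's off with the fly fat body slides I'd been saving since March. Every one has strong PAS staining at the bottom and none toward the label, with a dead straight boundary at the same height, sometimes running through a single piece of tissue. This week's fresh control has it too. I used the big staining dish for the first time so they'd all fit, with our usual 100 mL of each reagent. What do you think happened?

Your reagents almost certainly didn't cover the slides. In the bigger dish, 100 mL makes a shallower pool, so only the lower ends were immersed. A straight boundary through a single piece of tissue is a liquid level, and the fresh control having it too clears your storage since March.

To confirm, put blank slides in the same rack and dish, add 100 mL of water, and compare the level with the boundary. Then top up until it sits 5 to 10 mm above the highest tissue position, and write that volume on the dish. Use it for every bath, or run batches in your old jar if Schiff is scarce.

The slides are probably recoverable. Soak off any coverslips, bring them back to water, and repeat both periodic acid and Schiff at full depth, since the upper tissue was never oxidized. If these are paraffin sections and the dewaxing baths were also shallow, dewax them fully first. Try the fresh control, then one March slide, before committing the rest.

The lower portions will have been stained twice, and the upper ones may have lost some glycogen during washing, so treat rescued slides as qualitative. For intensity comparisons, use spare sections, or photograph tissue well below the line before restaining.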